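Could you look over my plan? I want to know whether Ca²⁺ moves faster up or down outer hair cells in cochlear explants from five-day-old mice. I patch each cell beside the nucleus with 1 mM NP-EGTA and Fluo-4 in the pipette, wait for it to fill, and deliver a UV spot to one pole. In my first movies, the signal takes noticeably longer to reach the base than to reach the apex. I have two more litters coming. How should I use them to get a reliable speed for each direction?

Use both litters for unpatched cells loaded with AM esters. NP-EGTA binds Ca²⁺, and your pipette keeps delivering a fresh supply at the base while washing out native buffers. That probably creates a sink for signals heading baseward. Patching can slow spread as much as threefold and make one direction look about twice as fast, which costs you more than known concentrations are worth. Patching at mid-cell is untested and would leave the sink in the path.

1. Make 4 mM stocks of NP-EGTA AM and Fluo-4 AM in DMSO.
2. Immediately before loading, dilute each to 20 µM in DMEM with 250 µM sulfinpyrazone to limit dye extrusion.
3. Incubate the explants for 40 minutes at 37°C, rinse three times in L-15, and image straight away at room temperature. Use a confocal if neighboring cells add background.
4. Record a baseline, then flash the apex or base with a spot about 5 µm across. Begin near 5 ms and increase only until the opposite pole responds measurably.
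5. Convert each pixel to (F − F₀)/F₀, with F₀ as its preflash mean. Plot this against axial position and time, and take speed as the slope of distance against half-rise time.
6. Compare directions within each loading batch and at similar amplitudes, since you will no longer know the intracellular concentrations.
7. Inspect the traces. If larger responses have longer plateaus, suspect dye saturation and weaken the flash. A late peak away from the spot suggests release from stores, because diffusion alone should leave the peak where you flashed.

The sink is an inference from limited evidence, esters add some buffering of their own, and a small real asymmetry is possible. Report your directional difference only if it persists in intact cells. If you later need currents too, combine ester loading with perforated patch.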